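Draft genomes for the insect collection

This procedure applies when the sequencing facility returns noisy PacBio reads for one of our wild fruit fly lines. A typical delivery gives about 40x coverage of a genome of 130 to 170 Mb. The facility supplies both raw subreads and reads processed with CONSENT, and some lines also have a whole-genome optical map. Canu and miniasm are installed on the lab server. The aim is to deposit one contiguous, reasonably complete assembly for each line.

1. **Always start Canu from the raw subreads.** This is the most important choice. Using the CONSENT file and skipping Canu's correction looks economical, but can cost ninety percent or more of the NGA50 and around a third of the sequence. Good miniasm results do not show that the file suits Canu.
2. **Make two miniasm drafts.** Assemble the CONSENT reads for one. For the other, assemble raw reads and then polish to remove inherited read errors. Correction beforehand helps some datasets and fragments others.
3. **Judge whole pipelines on the line's real reads.** Small test genomes can mask failures, and simulated reads can reverse the ranking in Canu's favor.
4. **Check completeness as well as quality.** Record base accuracy and, where a reference allows, NGA50 and misassemblies. Compare total length and the sum of contigs longer than 50 kb with genome size. That sum should approach the whole genome, whereas a collapse can leave about a quarter.
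5. **Redo any collapsed Canu run that used the facility's corrected file.** Return to raw reads first, because relaxing filters is an untested remedy.
6. **If there is a map, place the corrected-read miniasm contigs on it.** Digest them computationally and keep even weak placements. Reads alone carry too few sites to place reliably.
7. **Transfer map positions to reads.** Number fragments consecutively, keeping chromosomes apart, and give each read the numbers covered by its best contig alignment. Reads on unplaced contigs get none. Renumber within each chromosome so unused labels leave no gaps.
8. **Reassemble with Kermit, turning label propagation off.** Kermit discards overlaps between reads whose labels are neither shared nor adjacent. Propagation can sacrifice a few percent of the length.
9. **Keep the guided version only if it beats the unguided one.** Gains are modest and uncertain with imperfect maps.

This guidance rests on little real data, so run the checks for every line. It is not established for HiFi or Nanopore reads.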